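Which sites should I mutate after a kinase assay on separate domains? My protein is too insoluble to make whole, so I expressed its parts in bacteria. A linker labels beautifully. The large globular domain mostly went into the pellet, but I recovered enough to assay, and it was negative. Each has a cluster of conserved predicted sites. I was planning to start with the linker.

Your negative domain mostly went into the pellet, which hints that even the recovered material may be misfolded. A shorter piece could still label well. Express about 120 residues around its cluster, cutting inside the domain at loops and leaving flanks around the sites, then assay both lengths together. If either shows reproducible, kinase-dependent labeling, mutate those conserved sites along with the linker's, since brightness does not measure importance. Verify them in native protein, because trimming can uncover buried residues. Set the domain aside, tentatively, only if short, soluble versions stay blank too.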